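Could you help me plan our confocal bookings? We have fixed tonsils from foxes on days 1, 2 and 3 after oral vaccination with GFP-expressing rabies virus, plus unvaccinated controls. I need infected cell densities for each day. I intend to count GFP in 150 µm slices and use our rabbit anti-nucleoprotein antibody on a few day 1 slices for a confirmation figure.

Please budget for nucleoprotein (N) staining in every slice you count. Your confirmation figure would be falsely reassuring, because the markers agree on day 1 and separate afterward. Later foci can contain cells rich in N with no visible GFP, so your plan would selectively lower the later densities.

1. Sample slices systematically with the epithelium intact, and stain with anti-N, an Alexa 568 secondary and Hoechst.
2. Spend the first booking setting an N threshold on unvaccinated and secondary-only controls.
3. Map foci by N in tiled scans, then collect sequential 405, 488 and 561 nm stacks.
4. Call nucleated cells infected on cytoplasmic N alone, checking for inclusions, and annotate GFP afterward.
5. Divide each fox's N-positive total by its surveyed volume, including fields without foci.

Graph N density, GFP density and the proportion of N-positive cells without GFP by day. Support for this effect is limited and its size is unknown, so that graph is your check. Declining green counts alongside stable N counts would point to reporter loss.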